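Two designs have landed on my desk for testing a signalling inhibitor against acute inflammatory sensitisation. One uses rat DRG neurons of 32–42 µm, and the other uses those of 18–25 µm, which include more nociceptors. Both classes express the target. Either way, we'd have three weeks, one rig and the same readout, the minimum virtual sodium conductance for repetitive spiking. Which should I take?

I'm choosing between populations for a test of prevention, and the most relevant population needn't be the one that shows the most change. If a stimulus brings two groups to a common level, the size of each response is set by where that group began.

I couldn't guess the baselines from the cells' role in pain. As it happens, small neurons are nearly repetitive to begin with, whereas larger ones have a wide margin for mediators to remove. The second design could use up our three weeks without distinguishing full inhibition from none.

I'll take the larger cells, accepting that some won't convert before the clamp goes unstable. Their threshold drops by something like 45–65%, and the absolute signal can be about four times that of small cells, although I'll want a vehicle pilot to back up such preliminary figures. With temperature and channel kinetics fixed, I'll measure each cell before and during mediators, from −65 mV and at its current rheobase. Some may need no added conductance afterwards. I'll retain them as zeros and compare treatments on before-minus-during differences in nS/pF, with baseline as a covariate.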